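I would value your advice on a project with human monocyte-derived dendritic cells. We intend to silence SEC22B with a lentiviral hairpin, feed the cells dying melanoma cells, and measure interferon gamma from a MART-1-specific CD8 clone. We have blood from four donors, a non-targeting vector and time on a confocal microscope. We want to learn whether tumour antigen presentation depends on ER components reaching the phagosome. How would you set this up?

Your interferon signal will be the end product of uptake, phagosome maturation, antigen processing and peptide loading, so a disturbance anywhere along the way can lower it.

In mouse marrow dendritic cells grown with GM-CSF, the Sec22b hairpin TRCN0000115089 nearly erases peripheral staining for the storage endosome markers IRAP and syntaxin 6. TAP and LAMP staining stays normal and gives no warning. IRAP knockout itself hastens phagosome maturation and weakens cross-presentation despite normal arrival of ER proteins. Whether human cells or your hairpin share the staining loss is not established, so look before assuming they escape it.

For each donor, stain silenced and non-targeting cells for SEC22B together with IRAP, and for SEC22B together with syntaxin 6. Hold the confocal settings constant and below saturation. Then graph each marker against the SEC22B remaining in the same cell.

If strongly depleted cells keep both markers, the ER interpretation is reasonable as far as this issue goes. If the markers fall markedly, describe reduced MART-1 presentation as a consequence of silencing, and seek independent evidence before naming the route.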